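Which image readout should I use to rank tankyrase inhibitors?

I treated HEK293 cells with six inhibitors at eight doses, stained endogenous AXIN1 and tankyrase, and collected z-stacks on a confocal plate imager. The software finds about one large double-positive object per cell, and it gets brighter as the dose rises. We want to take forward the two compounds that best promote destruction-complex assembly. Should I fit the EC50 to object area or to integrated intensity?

Most people would fit integrated intensity and pick the lowest EC50. Here, that could rank compounds by how much protein accumulates in an artificial aggregate. HEK293 cells express adenoviral E1B-55k, which concentrates their own AXIN1, tankyrase, APC and DVL2 in what is usually a lone perinuclear body of 1–4 µm. Tankyrase inhibition brightens both of your markers there, so a clean curve need not reflect normal assembly. Whether these bodies degrade β-catenin is unknown.

Findings differ from lab to lab, and position cannot identify the objects, so check yours before ranking anything.

1. Repeat the plate with an E1B-55k co-stain, which is the essential change. Use a directly conjugated antibody if host species clash.
2. Set that channel's threshold from wells of E1B-negative cells. Segment in 3D, fill the holes so that each shell includes its core, and pad the mask to match your resolution and registration error.
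3. Call overlapping objects E1B-associated, whatever their size. Take them out before choosing a threshold for dim foci.
4. Plot separate dose curves for aggregates, remaining foci and diffuse signal, using at least 100 cells per condition. The foci are candidates only, and the diffuse pool may hold unresolved complexes.
5. Rerun informative doses with two independent siRNAs against E1B-55k and a control siRNA. Blot at roughly 72 hours. Mask any E1B-55k rods, which can still hold tankyrase.
6. Stain γ-tubulin alongside E1B-55k and see which bodies survive knockdown. Bodies in treated cells can overlap the centrosome, and their relationship to E1B-55k is unsettled.
7. Include knockdown in any follow-up WNT reporter assay, where it may roughly halve maximal induction.
8. Confirm the ranking in an unrelated line with working WNT signaling and no E1B-55k, because masked protein is still sequestered.

Choose your two compounds from the ranking that holds up in that line.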